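Does a treatment still work because some of its effects are still visible? Zebrafish larvae kept in a kinase inhibitor retain heart defects, yet the phosphorylation that the drug initially blocks can return within days, despite daily replacement. Feedback that raises the amount of kinase is possibly responsible.

People who repeat a social stress test weeks later still show a faster pulse and report feeling stressed. However, the test may no longer make them ruminate, possibly because its novelty has gone. In both cases, one effect fades with exposure while others conceal its disappearance.

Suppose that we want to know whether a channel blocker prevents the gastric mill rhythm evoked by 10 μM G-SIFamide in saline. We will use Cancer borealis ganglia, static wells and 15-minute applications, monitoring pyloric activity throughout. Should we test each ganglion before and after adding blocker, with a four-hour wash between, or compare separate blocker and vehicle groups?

The paired design credits the intervention with any decline between two challenges, although repetition can produce a decline unaided. Gastric mill activation is the counterpart of rumination, and pyloric acceleration that of the pulse. The resemblance is one of pattern only, but the outcome in this circuit is known: one 10 μM application suppresses later gastric mill activation for hours and spares the pyloric response. An inert compound would look like a beautifully selective blocker.

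Choose separate groups. Randomize ganglia to blocker or vehicle, handle the wells identically, and apply peptide only once. Discard the first minute and score four 200-second segments, looking for inferior cardiac neuron bursts of at least one second without requiring strict lateral and dorsal gastric alternation. Compare rhythmic fractions with each ganglion as one replicate.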